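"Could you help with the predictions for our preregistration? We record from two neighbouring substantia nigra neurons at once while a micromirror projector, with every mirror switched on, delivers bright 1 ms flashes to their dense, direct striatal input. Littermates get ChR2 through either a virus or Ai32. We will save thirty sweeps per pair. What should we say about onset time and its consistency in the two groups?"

Register a later mean onset for Ai32 and comparably low jitter in both groups. It is natural to predict that both will worsen, but your bright field should make weakly expressing axons fire late by a consistent amount. That shifts the mean without widening the distribution, since SD(L + c) = SD(L).

Use identical illumination, find the onset in every sweep, and compare means and standard deviations separately, treating simultaneously recorded neighbours as related observations. Evidence across pathways is thin, so check in a pilot that responses are free of failures and that jitter overlaps.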